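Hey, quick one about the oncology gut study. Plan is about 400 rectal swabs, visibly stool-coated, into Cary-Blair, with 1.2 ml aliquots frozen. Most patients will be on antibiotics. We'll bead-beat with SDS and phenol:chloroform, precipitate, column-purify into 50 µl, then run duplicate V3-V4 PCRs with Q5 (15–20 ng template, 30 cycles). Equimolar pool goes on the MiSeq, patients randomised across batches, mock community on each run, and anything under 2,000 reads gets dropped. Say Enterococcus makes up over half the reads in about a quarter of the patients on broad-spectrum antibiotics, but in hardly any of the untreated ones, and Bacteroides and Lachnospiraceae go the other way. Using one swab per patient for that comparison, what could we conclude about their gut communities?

My first thought is whether DNA from swabs or reagents could produce this, since antibiotics can lower bacterial load and make background more prominent in exactly the treated group. To supply over half the reads, though, contaminants would have to rival the sample's own bacterial DNA. Visibly stool-coated swabs yielding 15–20 ng per reaction should be far from that. Even if only 1% were bacterial, I'd estimate roughly tens of thousands of genomes, against perhaps tens to hundreds from reagents. Enterococcus is also a familiar survivor of broad-spectrum treatment, whereas typical reagent contaminants are water and soil organisms. With patients randomised across batches, a bad lot wouldn't track treatment either. Extraction blanks would be a cheap confirmation, but I don't expect them to change this result.

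Next I wonder how much the proportions can tell me. Enterococcus could dominate because it multiplied, because the anaerobes collapsed, or both. That limits claims about absolute numbers, but domination is real either way, and 2,000 reads is ample to see it.

So I'd conclude that broad-spectrum antibiotic use is associated with a markedly altered gut community, as sampled at the rectum: Enterococcus dominates the profile in about a quarter of treated patients and hardly any untreated ones, while Bacteroides and Lachnospiraceae are relatively depleted. Antibiotic selection is the likeliest explanation, although one swab each can't show the change within a patient or separate treatment from illness and hospital exposure.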